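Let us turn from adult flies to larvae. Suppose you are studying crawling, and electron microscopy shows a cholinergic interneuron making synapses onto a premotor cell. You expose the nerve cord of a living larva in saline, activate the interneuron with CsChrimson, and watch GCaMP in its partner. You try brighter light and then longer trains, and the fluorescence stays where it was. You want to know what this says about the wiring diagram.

Block inhibition and look again before you doubt those synapses. The surrounding circuit can hold a target so firmly that a working input yields no calcium signal, and extra light need not overcome it.

So keep your saline recording, and soak the cord for 15 minutes in 150 µM picrotoxin with 50 µM CGP54626. Picrotoxin takes out GABA-A receptors and glutamate-gated chloride channels, while CGP54626 takes out GABA-B receptors. Leave them on, repeat the stimulus, and watch the dendrites at the contact, where your chances are best. Then try 300 µM picrotoxin in the mixture. These amounts are borrowed from a single adult connection, so check that a known larval target still responds.

Now, a cord freed from inhibition will burst on its own. That is why you also drug larvae lacking the CsChrimson driver, and believe only signals that keep time with your light and are missing from those animals.

Such a signal tells you that a pathway, possibly indirect, was being suppressed. Another flat trace leaves you without a verdict.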